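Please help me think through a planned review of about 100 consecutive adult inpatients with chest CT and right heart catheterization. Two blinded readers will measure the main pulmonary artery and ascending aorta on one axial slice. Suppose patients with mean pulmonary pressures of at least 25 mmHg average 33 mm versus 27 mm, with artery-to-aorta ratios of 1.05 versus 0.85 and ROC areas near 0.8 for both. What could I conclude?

My first thought is whether the hypertensive patients could simply be bigger people with bigger vessels. A rise from 27 to 33 mm is about 22%. If diameter scales roughly with the square root of body surface area, that would require about 50% more surface area, which is implausible between these groups. I can also check against the aorta: 33 divided by 1.05 and 27 divided by 0.85 both give roughly 31 to 32 mm. The aortas are about the same, so the enlargement is specific to the pulmonary artery, and body size is a poor explanation.

Next I wonder how far the result would travel. Inpatients who undergo catheterization are selected for suspected heart or lung disease, so predictive values will differ in people having routine CT. That limits the scope without undermining the comparison itself.

I would conclude that both main pulmonary artery diameter and the artery-to-aorta ratio are associated with catheter-confirmed pulmonary hypertension and discriminate moderately well in this population. An area of 0.8 means that a randomly chosen affected patient has the larger value about 80% of the time, with a rough 95% interval of 0.7 to 0.9 if the groups are reasonably balanced. Neither measure is shown to be superior. Enlargement should raise suspicion, but a normal value cannot exclude disease or replace catheterization. I would also state that these figures apply to the 25 mmHg threshold, since the current definition is above 20 mmHg.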